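A retinal physiologist would naturally assume that switching off a background light restores the starting conditions. It restores only the external ones. Responses to faint flashes can now read high, probably because light has eased a suppression within the circuit, and a deteriorating cell may pass as healthy. More generally, the effects of an exposure can linger after its removal and cover up a weakness.

**Worked case**

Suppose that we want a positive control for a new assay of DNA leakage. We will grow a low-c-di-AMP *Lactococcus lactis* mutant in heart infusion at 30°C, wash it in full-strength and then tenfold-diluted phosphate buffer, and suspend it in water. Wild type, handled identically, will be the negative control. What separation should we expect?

Washing away the broth is like switching off the lamp: the surroundings change, but the cells retain a state acquired earlier, in this case probably their turgor. The mechanisms differ, and it is a particular fact about these bacteria that heart infusion can leave them fairly stable in water. Expect poor separation, for which a sound detection method might be blamed.

The medium of final growth governs whether this mutant makes a useful positive control. Heart infusion, glucose-M17 and added NaCl can each hide its fragility, and unsalted glucose-yeast extract broth displays it. Confine protective media to stocks and starters, inoculate both strains 1:100 into the unsalted broth, and harvest near OD600 0.5. Confirm the mutant's greater release on a gel, alongside rescue controls grown with 0.05–0.2 M NaCl, which should give weaker bands.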